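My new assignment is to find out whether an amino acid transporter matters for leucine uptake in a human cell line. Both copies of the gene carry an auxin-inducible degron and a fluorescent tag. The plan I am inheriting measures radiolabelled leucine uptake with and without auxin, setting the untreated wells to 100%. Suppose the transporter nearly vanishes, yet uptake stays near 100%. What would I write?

My untreated wells contain modified transporter too, so that 100% could already be low. A tagged, chimeric channel line of malaria parasites under TetR-DOZI control can be impaired before depletion. In these human cells that is only a risk, but my design could never reveal it. I will add unmodified parental cells, with and without auxin, and compare absolute uptake per cell per minute. If both tagged arms fall equally short, I will report that deficit and no detectable effect of depletion, without blaming the transporter or calling it unnecessary.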